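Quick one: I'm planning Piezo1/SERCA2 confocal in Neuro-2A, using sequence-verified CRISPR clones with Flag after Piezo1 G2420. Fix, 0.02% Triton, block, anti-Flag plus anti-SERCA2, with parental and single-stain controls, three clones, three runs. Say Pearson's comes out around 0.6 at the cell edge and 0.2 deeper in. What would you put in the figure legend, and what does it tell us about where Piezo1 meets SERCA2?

G2420 lies in Piezo1's extracellular cap, so the first question is whether the tag misplaces the channel. Flag adds eight residues to an exposed domain of a roughly 2,500-residue protein. Serious misfolding should retain Piezo1 in the ER and increase interior overlap with SERCA2, the opposite of this pattern. Altered gating remains possible but would matter little for localisation.

Permeabilisation also deserves a calculation, because intracellular Flag faces the ER lumen and poor access could depress the interior value. Triton at 0.02% is about 0.3 mM, just above its critical micelle concentration of roughly 0.25 mM. Half a millilitre supplies 100 µg against roughly several micrograms of cell lipid per coverslip, so it should not run out. This is mild but probably sufficient for fixed cells, and reticular SERCA2 staining throughout the cytoplasm would support that. A comparison at 0.1% would be needed mainly before claiming that internal Piezo1 is absent.

Resolution sets the firmer limit. Confocal resolves roughly 250 nm laterally and 600 nm axially, whereas ER and plasma membrane approach within 10 to 30 nm at junctions. Bound proteins and proteins in neighbouring membranes would look alike, and 0.6 does not mean that 60% is bound.

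A suitable legend would read: "Endogenous Piezo1, Flag-tagged after G2420, and SERCA2 were imaged by confocal microscopy in fixed Neuro-2A cells permeabilised with 0.02% Triton X-100. Signals overlapped preferentially at the cell periphery (Pearson's r approximately 0.6, versus 0.2 in the interior; three clones, three experiments). Parental and single-stained cells served as specificity and bleed-through controls." Cell numbers, spread, region definitions and a scale bar should be added. The result places the detectable overlap mainly at or near the plasma membrane, consistent with surface Piezo1 lying beside SERCA2 in cortical ER, without establishing binding or a shared membrane.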